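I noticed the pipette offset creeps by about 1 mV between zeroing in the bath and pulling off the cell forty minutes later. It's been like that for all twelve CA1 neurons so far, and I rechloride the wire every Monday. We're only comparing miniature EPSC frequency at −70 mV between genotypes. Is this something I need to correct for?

No, 1 mV over forty minutes is normal drift and needs no correction. At −70 mV it changes the AMPA driving force by about 1.4%, or roughly 0.2 pA on a 15 pA mini. That will barely affect which events cross your detection threshold, and it applies to both genotypes alike.

Keep rechloriding as you are and noting the offset after each cell. If it ever reaches about 5 mV, check the wire and bath ground. Series resistance and baseline noise matter much more to measured frequency, so confirm that those are similar between groups, and analyse the same window after break-in, blind to genotype. There's no reason to drop any of your twelve cells over this.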